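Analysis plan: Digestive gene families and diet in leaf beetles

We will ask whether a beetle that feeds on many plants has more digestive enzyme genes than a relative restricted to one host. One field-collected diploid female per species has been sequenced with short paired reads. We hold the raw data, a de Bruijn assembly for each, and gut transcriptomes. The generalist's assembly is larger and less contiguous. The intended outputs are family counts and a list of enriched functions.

The natural first move is to annotate both drafts and compare counts. However, at roughly 1% heterozygosity or above, a shattered assembly can carry about 50% excess length while omitting real genes, imitating both gain and loss. We will therefore validate the drafts first, giving step 3 the most weight.

1. We will derive each beetle's haploid size and heterozygosity from its raw k-mer spectrum.

2. We will reassemble across several settings, including consecutive k-mer steps, since one increment can trigger failure. Assemblies that shrink sharply between 200 bp and 1 kb cutoffs will be distrusted even after filtering.

3. We will map reads back, remove duplicates, call variants, and divide SNP count by sequence length. Excess length with depressed heterozygosity indicates alleles assembled separately. We will select contiguous assemblies that match step 1.

4. If a trusted assembly of the species exists, we will align to it and calculate the expanded fraction as [A − R(1 − m)]/A. Here A is our assembly's length, R is reference length, and m is the fraction of reference missing.

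5. We will count predictions without transcript or protein support, which shattering can multiply severalfold. Low BUSCO duplication will not clear a draft, because broken copies may score as fragmented or missing.

6. For each enzyme family, we will match regions to that species' best assembly at 98% identity, counting each reference base once, and relax to about 80% to seek collapsed paralogs. More length with less depth and heterozygosity suggests expansion, and the opposite suggests collapse. Low depth with high heterozygosity may mean both and will prompt repeat inspection.

7. We will test functional enrichment between assemblies of identical reads, with a common 1 kb cutoff and false-discovery correction. Any significant difference is technical. Contiguous drafts need this too, since expansion and collapse can cancel in total length.

Evidence for these magnitudes is limited and comes from outside beetles, so our own runs will guide us. Only differences that survive these checks will be considered in relation to diet.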